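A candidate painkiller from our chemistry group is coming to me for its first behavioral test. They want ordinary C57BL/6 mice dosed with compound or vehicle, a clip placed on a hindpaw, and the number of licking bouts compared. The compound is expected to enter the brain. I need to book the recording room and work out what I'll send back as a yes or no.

What would fewer bouts tell me? A mouse could be untroubled, or it could be busy shaking its foot. The second happens when Tacr1 neurons in the superior lateral parabrachial nucleus are activated: bouts go down while shaking goes up and licking lingers for minutes after release. Whether any drug does this is an open question, but checking costs me little.

The main additions are a timer for shaking and a longer booking. I'll record after dosing to see what the compound provokes by itself, clip for 60 seconds with a hard stop at 70, and leave the camera running. Five more minutes is my starting choice, provided that outlasts recovery on vehicle. Both groups will be new to the clip.

Someone else will code the filenames. For each phase I'll log seconds of shaking and licking, bout number, escape attempts and freezing, and I'll check that the mice walk normally.

Should less licking come with more shaking or late licking, I'll follow up with mustard oil and an open field. The chemists get a yes only if licking and shaking both decline in mobile mice, with nothing taking their place.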